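Nitrite can keep rising in a culture of ammonia-oxidising archaea after the cells have stopped dividing. This happens when ammonium is increased without more pyruvate, probably because pyruvate is exhausted in clearing peroxide. In general, ample fuel and one healthy readout do not show that every need is met.

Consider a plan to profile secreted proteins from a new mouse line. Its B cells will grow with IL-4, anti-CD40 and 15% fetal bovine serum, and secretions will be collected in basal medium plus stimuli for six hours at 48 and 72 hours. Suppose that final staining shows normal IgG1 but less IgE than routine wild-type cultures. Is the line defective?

Collection strips the medium to its headline ingredients, so any function needing the others may lag. The stimuli stand for ammonium, IgG1 for the reassuring nitrite, and IgE for the stalled growth. A normal line could thus be declared defective.

The missing factor here is established independently of the analogy. Glucocorticoids in serum support IgE switching, and two six-hour interruptions reduce it while IgG1 scarcely moves. Add 100 ng/mL corticosterone to the collection medium, where it contributes no protein to the samples. Confirm that this brings wild-type IgE to its continuous-serum level, then compare both lines on the same schedule.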